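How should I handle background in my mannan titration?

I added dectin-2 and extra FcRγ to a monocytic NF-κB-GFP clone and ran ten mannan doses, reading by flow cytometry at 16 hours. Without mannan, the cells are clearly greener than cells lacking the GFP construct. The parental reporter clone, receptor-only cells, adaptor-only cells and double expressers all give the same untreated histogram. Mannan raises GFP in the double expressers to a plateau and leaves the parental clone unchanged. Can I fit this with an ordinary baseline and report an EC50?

The standard approach treats untreated wells as background, and its weakness is that those wells can contain a real lectin response. Extra FcRγ can let dectin-2 signal in response to the culture's own high-mannose glycans. When that happens, the engineered cells are brighter than their parent before any ligand is added, and you would investigate with about 48 hours in 25 mM mannose versus galactose.

Your parental clone, however, has the same untreated histogram as all three derivatives. The fluorescence was there before the receptor or adaptor arrived, and neither increased it. It belongs to the reporter clone, perhaps through basal NF-κB activity or leaky expression. You have no added baseline for sugar competition to explain, so go ahead with the ordinary analysis.

1. Gate live single cells identically in every sample, keep detector settings fixed, and check that the brightest events remain on scale.
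2. Choose one summary of GFP per well, such as the median, and use it throughout.
3. Use each line's own untreated wells as its baseline. Cells without the GFP construct show only autofluorescence, so using them would leave basal reporter expression counted as response.
4. Fit GFP = bottom + (top − bottom) × dose^h / (EC50^h + dose^h), where h is the Hill slope. Include the zero-dose wells. The bottom parameter handles background, so prior subtraction is unnecessary.
5. Inspect the residuals, and check that the fitted bottom agrees with untreated wells and the fitted top with your plateau.
6. Repeat on independent days, fit each run, and summarize log EC50 with a confidence interval. Individual cells from one well do not count as independent repeats.
7. Show the four untreated histograms and the flat parental titration alongside the curve.

Describe the background as basal fluorescence of the parental reporter, and the EC50 as the mannan concentration giving half the maximal rise above it.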